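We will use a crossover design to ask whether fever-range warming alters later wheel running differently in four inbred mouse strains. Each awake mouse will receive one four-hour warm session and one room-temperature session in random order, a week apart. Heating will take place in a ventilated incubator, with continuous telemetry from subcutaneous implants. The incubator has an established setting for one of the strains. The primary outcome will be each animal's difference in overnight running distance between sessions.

Exposure will be defined as a body temperature of 39.5 ± 0.5 °C. Using each mouse as its own control does not remove unequal heating between strains. C58/J males reach this range at an air temperature of 33.5 °C, against 38.5 °C for C57BL/6J males. Although cooler at rest, they can exceed 40 °C at the higher setting, possibly through heat generated by movement.

Before randomisation, two or three mice from each added strain will be monitored alongside the established strain, about five degrees below its setting, under a removal limit agreed with the veterinarian. The incubator will be turned up only for strains that plateau below target. For a strain that runs hotter, we will first try a lower setting of its own.

We will tabulate air temperature, peak body temperature and time in range by strain, and then compare the within-mouse running differences across strains. A strain will enter the crossover only after its setting has kept every pilot animal in range for a full session.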